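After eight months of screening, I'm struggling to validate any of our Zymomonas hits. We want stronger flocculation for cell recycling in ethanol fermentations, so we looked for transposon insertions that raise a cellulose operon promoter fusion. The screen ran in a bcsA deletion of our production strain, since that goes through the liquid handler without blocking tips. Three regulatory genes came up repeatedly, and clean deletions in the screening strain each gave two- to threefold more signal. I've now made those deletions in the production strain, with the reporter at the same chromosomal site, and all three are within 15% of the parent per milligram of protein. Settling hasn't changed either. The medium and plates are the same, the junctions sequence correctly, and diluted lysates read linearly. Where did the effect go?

Most likely, the effect depends on the bcsA deletion. Removing a matrix synthesis gene can change how regulators affect that operon's promoter, creating an effect that nearly vanishes in cells that make the matrix. Your hits reproduce in cells that cannot make cellulose, but the production strain can, and the unchanged settling agrees with its reporter, so that is the result to trust. The cause is less certain, and I would consider three explanations:

1. Losing BcsA itself changes regulation. The missing synthase could alter envelope or cyclic di-GMP signaling, or the deletion could affect downstream genes. Suspect this if a fresh bcsA deletion restores the effect but dispersing the flocs with cellulase does not. A catalytically inactive BcsA would separate loss of synthesis from loss of the protein.
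2. Growing in flocs masks the effect. Aggregated cells experience different nutrient, oxygen and ethanol levels, so these regulators may already be inactive there. Grow the production parent and mutants with enough cellulase to keep them dispersed, alongside heat-inactivated enzyme controls. Add it from inoculation, since dispersal at harvest won't undo expression. If the two- to threefold difference returns, aggregation or external cellulose is responsible.
3. The screening strain carries another mutation. If a fresh bcsA deletion doesn't restore the effect, sequence both parents.

Run the cellulase test now, with the screening strains on the same plate, and start deleting bcsA in the production parent and your best mutant so you can assay all four together. Compare absolute activities per milligram of protein too. If the production parent already matches the screening mutants, your deletions probably just relieve repression that occurs only without cellulose.

I would pause further validation of these hits, because even a restored reporter signal wouldn't make them useful for recycling. First put a strong or inducible promoter in front of the native cellulose operon and measure cellulose, settling and ethanol yield. If settling improves, you may already have your strain. If it doesn't, transcription is probably not limiting, and raising cyclic di-GMP to activate the synthase is the better bet.

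For another screen, select directly in the production strain by repeatedly keeping and regrowing the fastest-settling fraction of a transposon pool. That selects for the trait you need and avoids the liquid handler entirely.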